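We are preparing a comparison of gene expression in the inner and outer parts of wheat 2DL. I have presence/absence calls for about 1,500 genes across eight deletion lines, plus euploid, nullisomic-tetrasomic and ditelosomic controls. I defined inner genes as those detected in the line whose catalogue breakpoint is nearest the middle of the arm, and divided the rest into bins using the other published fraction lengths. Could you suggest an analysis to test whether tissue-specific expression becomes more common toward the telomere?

Rebuild the bins from all eight lines first, because your test depends on them. Your inner class rests on presence in one line, and a chromosome that looks terminally deleted can still carry a small piece from near its tip. Wheat 4AL-13 is an example. If your line does too, some of the outermost genes are labelled inner, which could blur the trend you want to measure. Most lines are probably fine, but only your own matrix can tell you about this one.

1. Keep genes whose euploid, nullisomic and telosomic calls support 2DL.

2. Arrange the lines from most to least deleted. Each gene should switch from absent to present at most once. Count the violations, then reorder the lines to minimize them. Use that order even where it contradicts the catalogue, especially for close or identical fraction lengths.

3. Label a gene inner only if your midpoint line and every less deleted line retain it. This is the most important change. Label it outer if the midpoint line lacks it and the rest agree. You need at least two independent lines broken farther out, one close to the midpoint.

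4. Pull out genes present in the midpoint line but missing from less deleted lines. Retest scattered cases. A block sharing one pattern indicates a rearrangement, so give it its own bin and position it from the other lines. Regenotyping the midpoint line would only reproduce a real fragment, and absence from a larger deletion cannot distinguish it from an ordinary location between two breaks.

5. Check the bins against the genome assembly and the positions of the 2A and 2B homoeologues. Merge nearly empty bins with their neighbours.

6. Calculate a tissue-specificity score for each gene and test for a trend across the corrected bin order. Estimate uncertainty by resampling blocks of neighbouring genes, and repeat the analysis without the exceptional genes to see whether the conclusion depends on them.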